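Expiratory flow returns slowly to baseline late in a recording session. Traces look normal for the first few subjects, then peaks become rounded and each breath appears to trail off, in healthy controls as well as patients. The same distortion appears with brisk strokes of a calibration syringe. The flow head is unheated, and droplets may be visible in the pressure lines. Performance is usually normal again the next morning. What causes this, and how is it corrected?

The cause is almost certainly condensation. Warm, saturated breath cools in the unheated flow head, and water collects on the resistive element and in the pressure lines. A wet element has a higher resistance and shifts the calibration, while droplets in the lines delay pressure transmission to the transducer, rounding the peaks and adding a false tail. The distorted syringe strokes show that the fault is instrumental, and overnight drying explains the recovery.

To correct it, disconnect the lines from both the transducer and the head, then blow them through with dry air or replace them. Never blow into the transducer itself. Fit a dry flow head, rezero, and check with slow, medium and brisk syringe strokes. Volumes should be within about 3% of the true value, and flow should return promptly to zero when the plunger stops. Check the shape as well as the volume, because a damped signal can still integrate correctly.

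If the tail persists, change one component at a time. Recovery with new lines implicates trapped water, whereas recovery with a new head suggests a wet or soiled element that needs cleaning. If neither helps, look for moisture in the transducer ports and try a spare transducer.

The best prevention is a head heated to about 37 to 40 °C, warmed up fully before calibration. Otherwise, rotate dry heads every few subjects. A low resistance filter also reduces droplet contamination, but it adds dead space and should be in place during calibration. Keep the pressure ports pointing upward, use short lines of equal length, and mount the transducer above the head so that water drains away from it.

Record a brisk syringe stroke between subjects to catch any recurrence. Recordings made since the last good check should be reviewed and repeated if distorted, since the artefact can mimic airway obstruction and cannot be reliably removed by rescaling.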